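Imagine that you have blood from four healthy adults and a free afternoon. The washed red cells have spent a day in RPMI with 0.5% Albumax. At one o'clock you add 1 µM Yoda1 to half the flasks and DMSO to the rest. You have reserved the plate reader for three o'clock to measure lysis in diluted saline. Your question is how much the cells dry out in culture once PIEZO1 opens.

At three o'clock you will probably be unable to tell the flasks apart, and you may blame the compound. Yet in this medium you should expect to wait about six hours for detectable dehydration. The familiar half-hour response belongs to saline with 2 mM calcium.

Why should the liquid matter? Calcium entering through PIEZO1 opens the Gardos channel, potassium escapes, and water follows once that loss outruns sodium entry. RPMI offers just 0.42 mM calcium, which probably slows the process. Don't let the microscope set your clock, either. Cells turn spiky within minutes and round up again within about two hours, all before measurable water loss.

So dose early in the morning, keep the flasks at 37 °C, and sample at half an hour, three hours, six hours and twenty-four hours. Take each donor's DMSO control every time. Expect overlap at the first two points, and protect the last two in your diary.

Alongside, give some cells the same dose for thirty minutes in 149 mM sodium chloride, 4 mM potassium chloride, 2 mM calcium chloride and 2 mM HEPES at pH 7.4. If these respond while the cultures do not, your compound is sound. If neither responds, inspect the drug and the assay.

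For every sample, put 10 microliters into 250 microliters of each saline dilution. Wait five minutes, centrifuge, and read the supernatant at 415 nanometers. Fit a four-parameter sigmoid, find the tonicity at its midpoint, and take treated minus control. A negative answer indicates dehydration. Confirm it by weighing pellets: wet mass minus dry mass, all divided by dry mass, corrected for trapped medium.

Finally, six hours is a thinly supported estimate, and smaller changes could come sooner. Once your pilot brackets the onset, add samples in between.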